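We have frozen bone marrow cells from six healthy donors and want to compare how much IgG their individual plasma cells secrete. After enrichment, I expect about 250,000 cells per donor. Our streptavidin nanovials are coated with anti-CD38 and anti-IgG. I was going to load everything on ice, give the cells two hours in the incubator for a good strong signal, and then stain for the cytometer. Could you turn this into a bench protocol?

I would make two changes. Above all, put soluble anti-IgG in with the cells before loading. Even cold plasma cells leak IgG into the shared liquid, and it binds other cells' nanovials for good, making non-secretors appear positive. Also cut the warm period to 30 minutes, since two hours risks filling the capture sites and hiding differences between donors.

For each sample:

1. Thaw, remove debris and dead cells over a density gradient, then enrich, wash and cool the cells.
2. Bring the 250,000 cells to 50 µL. Add 5 µL containing about 1.4 µg of anti-IgG, for a final 25 µg/mL. Avoid biotinylated antibody, which your streptavidin could capture.
3. Transfer the whole mixture, unwashed, onto concentrated nanovials at 1.4 per cell. Work the pipette through the pellet for 30 seconds on ice.
4. Top up with 1 mL of cold medium lacking biotin, and rest on ice for one hour.
5. Pour onto a 20 µm strainer and give two 1 mL rinses of cold buffer. This removes loose cells and the blocker, which would otherwise steal real signal.
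6. Turn the strainer over, recover the particles with 2 mL into a tube precoated with buffer, and centrifuge for five minutes at 300 × g and 4 °C.
7. Take them up in warm, blocker-free medium and rotate for 30 minutes at 37 °C and 10 rpm.
8. Return to ice and stain for IgG, surface IgM and surface IgA.

How much blocking helps thawed marrow is uncertain, so first split a spare vial and load it both ways. IgM- and IgA-bearing cells and empty particles should shift toward a never-exposed nanovial control, with the bright cells preserved. The 90th percentile of those negative cells makes a usable cutoff, though 10% of them exceed it by definition. If signals are weak, try a time course before lengthening capture.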